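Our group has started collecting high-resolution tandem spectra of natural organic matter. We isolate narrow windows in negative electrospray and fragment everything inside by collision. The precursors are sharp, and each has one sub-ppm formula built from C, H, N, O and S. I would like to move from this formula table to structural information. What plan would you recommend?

Let the fragments challenge the table before you interpret it. Compositions closer than m/R, or 1 mDa at m/z 300 and resolving power 300,000, appear as one peak. Even a sharp peak, particularly one labeled CHOS, can thus contain P, Cl or F ions alongside isomers. A subformula filter hides them by design.

After recalibrating on CO₂ and H₂O losses, calculate Δm = precursor − product from measured m/z for all singly charged pairs per window, unassigned peaks included. Search a wide collection of same-polarity reference losses that deliberately includes phosphorus and halogens. Use ±0.2 mDa until standards suggest otherwise.

Keep and inspect the matches that your formulas forbid. Estimate chance with decoys and different tolerances. Wherever P, Cl or F losses persist above it, flag the precursor, assign it again with those elements, and pursue isotopologue or higher-resolution confirmation. The evidence so far is slim, and how often this happens is unknown.

For the consistent precursors, report proportions of putative classes rather than structures. Poor fragmentation tells you nothing about purity.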